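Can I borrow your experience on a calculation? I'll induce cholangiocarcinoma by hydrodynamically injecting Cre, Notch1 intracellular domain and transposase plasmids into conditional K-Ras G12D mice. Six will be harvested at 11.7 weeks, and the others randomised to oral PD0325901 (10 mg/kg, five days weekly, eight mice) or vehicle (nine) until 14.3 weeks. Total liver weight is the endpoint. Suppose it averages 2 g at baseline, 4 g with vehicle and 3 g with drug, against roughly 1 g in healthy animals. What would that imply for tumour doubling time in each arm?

Let's first separate what is growing from what we weigh. Each liver contains normal tissue as well as tumour, so we subtract the healthy 1 g. That leaves about 1 g of tumour at baseline, 3 g with vehicle and 2 g with drug. Our interval is 2.6 weeks, or 18.2 days.

If growth is exponential, doubling time is the interval multiplied by ln 2 and divided by the natural log of the fold increase. With vehicle, the tumour triples, which is 1.58 doublings, or one every 11.5 days. With drug, it doubles once in 18.2 days. Had we used whole liver weights, we would have got 18 and 31 days, understating growth in both arms.

Now, how much rests on normal tissue staying at 1 g? Tumour could replace some parenchyma, so let's try only 0.5 g throughout. We then get about 15 days with vehicle and 25 with drug. Even that large change leaves the ratio near 1.6 to 1.7, so the comparison holds up better than the absolute times.

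We should also ask whether the extra weight is all tumour cells, since cholangiocarcinomas can contain stroma and cyst fluid. To explain the whole difference between arms, the drug would have to remove a full gram of fluid or other tissue, equal to an entire healthy liver. A smaller contribution is plausible and sections would show it, but it doesn't prevent us from estimating how fast the lesions gain mass.

So we get tumour mass doubling times of roughly 11 to 12 days with vehicle and 18 days with PD0325901. That is about 1.6 times longer, or a 37% lower net growth rate, averaged over dosing days and breaks. The treated tumours are still growing, but more slowly.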